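# Checking triplet aromaticity labels for method dependence

When you assign ring aromaticity in a triplet state from nucleus-independent chemical shifts (NICS), a borderline ring's label can depend on the method. In the vertical lowest triplet (T1) of naphthalene and anthracene, UB3LYP with gauge-including atomic orbitals (GIAO) gives NICS(1)zz values about 10–30 ppm more positive than full π-space CASSCF. This happens even with ⟨S²⟩ near 2. UHF can fall about 15 ppm below CASSCF or nearly match it.

By this index, anthracene's outer rings are weakly antiaromatic with UB3LYP, nonaromatic with CASSCF and weakly aromatic with UHF. Running UB3LYP alone would make that label look settled.

## Why the methods differ

One possible explanation is that UB3LYP overstates the antiaromaticity. Another is that CASSCF, which omits dynamic correlation, understates it. The gap alone does not tell you which value is closer to the truth.

## What to do and how to check

1. Run UHF-GIAO beside UB3LYP-GIAO with the same geometry and basis, and report both NICS(1)zz values. The pair does not always bracket the CASSCF value.
2. If both clearly give the same sign, keep the label, though the magnitude may still vary. If the signs differ or either value is near zero, report the label as method-dependent.
3. For borderline rings, also check isotropic NICS(1). With UB3LYP, this index reads nonaromatic for anthracene's outer rings. Agreement among indices from one calculation cannot validate the method.
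4. Where the label is method-dependent, add state-optimized full π-space CASSCF-GIAO if affordable, and report it as a third opinion. In Dalton, CASSCF(10,10)/6-311+G(d) is feasible for naphthalene and CASSCF(14,14)/6-311G(d) for anthracene. Match geometry and basis across methods, and use only the orbital contribution to the shielding.

## How far this reaches

With these basis sets, the gap between UB3LYP and CASSCF varies by ring and is smaller in anthracene than in naphthalene, so do not subtract a fixed correction. Don't assume that it carries over to larger polycyclic hydrocarbons, other functionals or relaxed triplet geometries.

## When UB3LYP is enough

UB3LYP agrees with both other methods that naphthalene's rings and anthracene's central ring are antiaromatic in T1. Its NICS(1)zz values there are about +45 ppm or more. All three also rank anthracene's central ring as more antiaromatic than its outer rings. For these labels and this ranking, UB3LYP is enough.

For a smaller UB3LYP value or another molecule, run UHF before calling the ring antiaromatic. If the signs differ or either value is near zero, report both and call the label method-dependent.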